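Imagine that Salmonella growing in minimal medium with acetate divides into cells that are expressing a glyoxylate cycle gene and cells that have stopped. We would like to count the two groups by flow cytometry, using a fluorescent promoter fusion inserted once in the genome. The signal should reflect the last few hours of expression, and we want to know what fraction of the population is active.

The natural first choice is the fastest degradation tag that works on a plasmid, so that inactive cells go dark promptly. To see the risk, consider what the cytometer counts.

Each cell's reading is B + R, where B is background and R is reporter fluorescence. If fluorescent protein appears at rate p and is removed by degradation and dilution at combined rate constant d, then R settles at p/d. After shutoff, R halves every ln(2)/d. Counting correctly requires d to be large enough for inactive cells to fade, while p/d still exceeds the spread in B. If the second condition fails, active cells are counted as inactive.

Plasmid data cannot establish that condition for one copy. In at least one Salmonella strain in rich medium, AAV and LVA reporters retain a sizeable signal on plasmids but vanish from plate reader detection when chromosomal, even with a strong promoter. The slower ASV tag on mNeonGreen meets both needs in that setting, keeping over half the brightness with a half-life of about an hour. It is therefore the starting point. Cytometry and minimal medium may behave differently, and results already differ between labs, so measure both conditions directly.

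1. Construct untagged, ASV and AAV mNeonGreen fusions with your promoter at the intended locus.
2. Run three independent acetate cultures of each alongside nonfluorescent cells, which give B.
3. Verify that expressing cells in the untagged strain separate clearly from B, then inspect the tagged strains.
4. Add 10 µg/ml chloramphenicol and 50 µg/ml spectinomycin, and record fluorescence and OD600 every 10 minutes for three hours.
5. Track the background-corrected ratio of tagged to untagged fluorescence. This allows for protein that continues to brighten and estimates the degradation part of d.

If AAV separates cleanly from background, choose between the tags by decay rate. If only ASV separates and it fades quickly enough, count with ASV. If neither serves, move to a plasmid reporter.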